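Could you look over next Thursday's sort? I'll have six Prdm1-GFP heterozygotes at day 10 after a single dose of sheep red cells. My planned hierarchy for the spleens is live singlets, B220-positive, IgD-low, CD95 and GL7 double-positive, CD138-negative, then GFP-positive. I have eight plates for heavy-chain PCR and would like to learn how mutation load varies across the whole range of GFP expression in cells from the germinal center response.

Your GL7 gate sits above your GFP gate, so part of the bright end will be gone before you look at it. Bright cells with little or no GL7 carry mutation loads comparable to germinal center cells. The CD138-negative step removes wanted cells too.

Take both steps out, and display GL7 against GFP for the B220-positive, IgD-low, CD95-positive population. Bring a wild-type immunized spleen so its germinal center cells can mark where GFP begins, then draw dim and bright regions.

Give two plates each to GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. Don't collect GL7-negative dim cells or the conventional B220-intermediate, CD138-positive plasma cluster, because most of those are unmutated now. Use the seventh plate for GL7-low dim cells, whose status is uncertain, and split the eighth between follicular and GFP-negative germinal center controls.

I'd call this a reasonable default, with no proven advantage in yield or purity, so save counts for every region. Index-sort straight into 10 μl of capture buffer and analyze the three main fractions separately.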